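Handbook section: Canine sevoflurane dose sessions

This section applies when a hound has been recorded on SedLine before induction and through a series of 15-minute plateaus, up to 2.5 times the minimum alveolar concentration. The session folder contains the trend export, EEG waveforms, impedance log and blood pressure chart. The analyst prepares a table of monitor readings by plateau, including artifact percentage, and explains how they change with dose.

1. View raw EEG, suppression ratio and muscle activity beside artifact before judging depth. SedLine sometimes flags heavy suppression in motionless dogs.
2. Never reject an epoch solely for its artifact value, since this can erase the deepest anesthesia. Treat a near-flat trace with low muscle activity and acceptable impedance as likely suppression, and review dose and pressure. Suspect movement when muscle activity is high, and electrodes when impedance is poor.
3. Verify suppression on every plateau as 100 × suppressed time / total time, because low artifact does not exclude it.
4. Check whether flags cleared as continuous EEG resumed without electrode adjustment, as this supports suppression as their source.
5. Tabulate each dog before averaging, because deep readings can differ by tens of percentage points.
6. State losses per plateau and give results with and without exclusion, so that any bias is visible.
7. Run a pilot whenever the drug changes. On sparse evidence, mean artifact at peak suppression lies well above awake values for sevoflurane but below them for isoflurane and propofol, without a known explanation.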